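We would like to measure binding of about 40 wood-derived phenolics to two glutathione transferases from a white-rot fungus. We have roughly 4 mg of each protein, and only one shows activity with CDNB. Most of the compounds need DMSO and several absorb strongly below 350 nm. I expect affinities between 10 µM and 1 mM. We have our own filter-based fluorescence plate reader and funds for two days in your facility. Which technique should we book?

Book surface plasmon resonance (SPR), on an instrument sensitive enough for small molecules. It needs no enzyme activity, is unaffected by UV absorbance and will use well under 1 mg of each protein. Two days should cover the screen and Kd values for the best 15 or so compounds, though affinities near 1 mM may only be rankings because solubility limits saturation.

I would run it like this:

- Beforehand, check each compound's solubility in running buffer, such as PBS with 0.05% Tween 20 and 2% DMSO. Dilute on the day, since many phenolics oxidise.
- On the first morning, amine couple both proteins on separate channels at roughly 5,000 to 8,000 RU, keeping a reference channel. Supply them free of Tris and glutathione.
- Screen all 40 at 50 and 250 µM, repeating S-hexylglutathione as a likely positive control to track surface activity. If time allows, repeat with 1 mM GSH in the buffer, since it can change binding.
- On day two and overnight, run eight twofold dilutions of each hit, from 1 mM or its solubility limit, and fit the steady state responses.
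- Match DMSO carefully and include solvent correction, because small mismatches swamp these signals. Distrust responses well above the expected maximum, which usually mean aggregation or nonspecific binding.

If SPR is unavailable or the proteins dislike immobilisation, use thermal shift with SYPRO Orange, about 5 µM protein and 100 to 500 µM compound. It covers the whole set in a day, but gives only a rough ranking and can miss weak binders. ITC is best kept for confirming two or three of the tightest hits, given its appetite for protein. Avoid tryptophan quenching, where your compounds' absorbance would mimic binding.

Before the visit, you may be able to prioritise compounds cheaply on your own reader. Some fungal GSTs, notably class A, slowly cleave 4-methylumbelliferyl acetate even if inactive on CDNB, so inhibition can report binding. Leave out GSH, which can suppress this reaction. Try 2 µM protein and 200 µM ester at pH 8 for an hour (excitation 355 nm, emission 460 nm), against enzyme-free blanks and a mock purification to exclude host esterase. Check each phenolic for quenching against methylumbelliferone standards. Alternatively, try ANS displacement if you have filters near 380 and 480 nm and either protein binds the dye, using protein-free wells to check for optical interference.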